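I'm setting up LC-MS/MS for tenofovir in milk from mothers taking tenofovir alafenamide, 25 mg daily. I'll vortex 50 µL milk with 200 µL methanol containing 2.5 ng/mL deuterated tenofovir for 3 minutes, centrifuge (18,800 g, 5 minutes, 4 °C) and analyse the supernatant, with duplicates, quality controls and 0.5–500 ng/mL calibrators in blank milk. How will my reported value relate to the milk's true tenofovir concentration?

Your result comes from the ratio of tenofovir to its deuterated standard, so what matters is whether anything shifts that ratio differently in samples and calibrators.

The standard arrives with the methanol, so it might not fully track drug already bound to protein and lost in the pellet. That would require substantial binding that survives precipitation and differs between study milk and blank milk. Tenofovir, however, is small, very polar and minimally protein bound. Four volumes of methanol denature the proteins, and three minutes of vortexing mixes drug and standard thoroughly. Liquid trapped in the pellet then carries both in the same proportion as the supernatant. Your milk calibrators undergo the same extraction, so any consistent loss is already built into the curve. The labelled standard also compensates for ion suppression and injection variation.

Within 0.5–500 ng/mL, your reported value should closely match the milk's true tenofovir concentration, typically within roughly 15%, or 20% near the lower limit. No recovery or dilution correction is needed, because the calibrators are treated identically.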